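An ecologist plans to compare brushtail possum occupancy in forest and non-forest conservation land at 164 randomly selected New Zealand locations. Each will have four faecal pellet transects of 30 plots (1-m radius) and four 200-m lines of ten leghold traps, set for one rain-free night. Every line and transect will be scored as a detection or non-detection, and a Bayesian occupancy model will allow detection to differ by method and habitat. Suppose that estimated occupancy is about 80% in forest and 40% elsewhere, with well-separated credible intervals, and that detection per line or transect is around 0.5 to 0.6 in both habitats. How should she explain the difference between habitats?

A possum enters the final estimate by using a location, leaving pellets or stepping into a trap, and having that evidence recorded. The question is whether losses along this path could make non-forest land appear half as occupied.

One night of trapping will miss animals that are denning, foraging elsewhere or avoiding traps. However, each location has eight opportunities for detection. At a probability of 0.5 each, the chance of missing an occupied location on all eight is about 0.4% if they are independent. Even if correlation reduced them to four effective opportunities, it would be about 6%, and the model allows for missed detections. Turning a true 80% into 40% would require half the occupied non-forest locations to go unrecognised. A second night would add some precision but is very unlikely to change the contrast.

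Pellets can decay, wash away or be hidden by vegetation at different rates in each habitat, and can persist after an animal has left. Yet detection is estimated separately by method and habitat, and the traps provide evidence of current presence that does not depend on pellet survival. Very sparse populations could still escape both methods, but explaining the gap would require a large, almost undetectable class of occupied sites alongside the readily detected ones. Nothing given suggests this.

She should therefore interpret the difference as real: possums occupy about twice the proportion of forest locations as non-forest locations on the conservation land sampled. The likeliest explanation is that forest offers more foliage, fruit, dens and shelter, whereas non-forest land includes exposed grassland and alpine terrain. The survey does not isolate those mechanisms from elevation or control history, and the figures describe how widespread possums are, without establishing their density.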